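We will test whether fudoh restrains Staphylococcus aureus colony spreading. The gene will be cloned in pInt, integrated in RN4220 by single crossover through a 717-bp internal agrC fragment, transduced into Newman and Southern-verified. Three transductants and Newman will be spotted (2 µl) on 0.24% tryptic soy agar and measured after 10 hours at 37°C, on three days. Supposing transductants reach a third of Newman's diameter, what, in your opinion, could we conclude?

Single-crossover integration through an internal gene fragment splits that gene into two truncated copies, so this construct will disrupt agrC. AgrC is the sensor kinase of the agr system, which drives production of the phenol-soluble modulins that colony spreading requires. The transductants should therefore spread poorly whether or not fudoh does anything.

A diameter one third of Newman's would consequently tell us nothing about fudoh. Southern verification and repeated assays cannot help, because every transductant carries the same disruption. Insert fudoh at a neutral site, or use a replicating plasmid, and compare it with the matching empty vector in Newman, confirming that agr remains active in both.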